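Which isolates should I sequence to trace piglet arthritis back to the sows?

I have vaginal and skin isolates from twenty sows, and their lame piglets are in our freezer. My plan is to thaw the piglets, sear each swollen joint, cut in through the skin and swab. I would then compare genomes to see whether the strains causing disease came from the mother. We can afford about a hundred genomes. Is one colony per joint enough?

You are cutting through the skin of thawed animals that picked up much of their skin flora from their mothers. A surface organism dragged into the joint could match the sow perfectly without having caused any disease, and sequencing more colonies would not reveal the mistake.

Searing by itself leaves survivors among the hairs. Once the skin is free of dirt, wipe it with 70% alcohol and let it dry. Remove anything alcohol-soaked from the area, give the site 2–4 seconds of flame, and enter with an unused sterile blade. Keep the swab off the incision margins.

You can hope for about half as much mixed growth, but that estimate is tentative, so tally mixed plates as you go. Because the problem will persist, start every carcass with a normal-looking joint from the opposite leg. A species found equally often in those controls is a doubtful culprit, although controls can harbour unseen infection.

Spend your budget on recognized pathogens that grow pure, in at least moderate amounts, from visibly damaged joints.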